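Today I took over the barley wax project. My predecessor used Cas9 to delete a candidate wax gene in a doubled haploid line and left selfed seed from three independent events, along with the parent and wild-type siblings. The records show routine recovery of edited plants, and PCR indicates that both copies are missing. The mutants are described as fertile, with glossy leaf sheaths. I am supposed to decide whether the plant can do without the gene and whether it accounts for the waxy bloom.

My first question is whether these lines could agree for some reason other than the deletion. In a heterozygous parent they could. Editing can make long chromosome segments homozygous, and a damaging deletion can favor the cells in which that happened, so every null may carry the same hidden change. I would then need genome comparisons with the parent and control edits before concluding anything.

But this parent is a doubled haploid. Its two chromosome sets are copies of one, so replacing a segment with its homolog exposes no variants. An allele-fraction plot would have essentially no informative sites. I can proceed with ordinary knockout characterization.

1. I will reconfirm the plants I actually sow, using one PCR across the deletion and another inside the deleted region, with parental DNA as a control. Sequencing the junctions will show whether each allele should be a null.

2. I will choose plants that have segregated away the Cas9 construct, so that editing cannot continue.

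3. I will grow all three lines with their wild-type siblings and the parent in randomized positions. The siblings matter most, because they share each line's tissue culture history.

4. I will score germination, growth, seed set and bloom without knowing the genotypes, and measure wax per unit sheath area at the same developmental stage.

5. I will compare each line with its own siblings, counting the editing event as the unit of independent confirmation.

6. I will watch for a line that behaves differently or has unexpectedly poor fertility. Stray mutations, suppressors and aneuploidy can still occur in a homozygous plant, and such a line would call for a backcross or chromosome count.

If the confirmed nulls grow and set seed, I will write that the gene is dispensable in our glasshouse conditions. If all three are glossy while their siblings are waxy, I will conclude that it contributes to the bloom.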